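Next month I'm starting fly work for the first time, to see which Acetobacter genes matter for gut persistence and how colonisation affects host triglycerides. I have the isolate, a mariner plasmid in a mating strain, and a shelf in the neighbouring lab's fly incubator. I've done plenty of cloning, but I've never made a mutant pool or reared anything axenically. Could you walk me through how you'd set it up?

I'd run a pooled Tn-seq screen for persistence, then test triglycerides with individual mutants, since a pool masks their effects.

1. Start expanding one fly line now, noting its Wolbachia status, and check your isolate's antibiotic sensitivity.
2. Pilot 1:1 matings for 4 to 16 hours at 30°C. Select on mannitol agar with antibiotic, counterselecting by omitting DAP for an auxotrophic donor, or trying 0.2% acetic acid.
3. Confirm varied insertions and backbone loss in 20 colonies. Pool around 50,000 and freeze single-use glycerol aliquots. The E. coli donor can survive selection, so plate a grown aliquot on LB with and without DAP at 37°C, where Acetobacter grows poorly. If E. coli appears, add a second counterselection and recheck purity and diversity.
4. Dechorionate embryos in 0.6% hypochlorite twice for 2.5 minutes, rinse three times in sterile water, and transfer 30 to 50 per vial of sterile, preservative-free food. Rear at 25°C, checking sterility by plating and 16S PCR.
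5. Feed adults the pool for a day, then transfer to sterile food daily to limit reinoculation. Sequence the input, food and guts at days 0, 3 and 7, using four replicates. Check the gut DNA for E. coli by qPCR too.
6. Compare triglycerides in axenic, wild-type-colonised and mutant-colonised flies, using five per sample, matched for age and sex. Subtract free glycerol and normalise to protein.

Before screening, measure the gut bottleneck with a marked strain mixed 1:100 with wild type. If its share varies wildly, use smaller pools and more flies, or random loss will look like selection.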